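To estimate a membrane's stiffness, simulators analyse how its two layers ripple together. A simulation box big enough for a simplified model can be too small for an all-atom one, whose layers move together only over longer distances. Too few usable ripples fit inside. A working rule carries the dimensions of whatever it was established on.

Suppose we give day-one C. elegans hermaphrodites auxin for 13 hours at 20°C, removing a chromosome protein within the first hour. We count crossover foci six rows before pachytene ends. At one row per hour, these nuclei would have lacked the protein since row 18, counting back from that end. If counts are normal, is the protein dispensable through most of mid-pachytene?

Here too, a number established on one population is applied to another, so the prediction will resemble its source.

| Part | Membrane | Germline |
|---|---|---|
| Borrowed number | Box size | One row per hour |
| Source | Simplified model | Average from meiotic entry onward |
| New case | All-atom model | Later pachytene |
| Difference | Longer coupled ripples | Slower nuclei |

The rule overstates the distance covered. These nuclei would lose the protein near row 13, with mid-pachytene almost over, so normal counts would say little about that stage.

Nuclei slow from about 1.2 rows per hour in early prophase to 0.79 between rows 20 and 12, and 0.57 thereafter. Time each stretch separately: 6/0.79 + 6/0.57 is about 18 hours, or 19 on auxin with the depletion lag. Ideally, confirm both rates by photoconverting a narrow band of nuclei in each region and measuring its displacement ten hours later.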